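It would be easy to dismiss semaglutide as useless against brain injury in newborn mice, since it fails at a dose where its relative exendin-4 protects. But that dose also lowers the semaglutide pups' blood sugar, probably cancelling a real benefit. One setting applied to all can handicap a particular candidate.

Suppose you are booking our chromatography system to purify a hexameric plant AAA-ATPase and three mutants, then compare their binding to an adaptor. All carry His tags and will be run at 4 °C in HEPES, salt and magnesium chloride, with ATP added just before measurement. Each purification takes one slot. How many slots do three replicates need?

Twelve would cover one buffer, and so confound each mutation with its tolerance of that buffer. Your equivalent of the matched dose is the absence of nucleotide. A sensitive mutant could fail to bind in all three replicates and be wrongly written off.

In one AAA-ATPase, purification with ADP restores binding to some variants and exposes defects in others, and a few minutes with ATP doesn't erase the difference. The mechanism is unsettled and your enzyme may differ, so book eight slots as a pilot. Split every pellet before lysis, wild type included, and purify half without nucleotide and half with 1 mM ADP in every buffer. Equalise ADP in the assays and compare mutants with the matching wild type. If conclusions differ, book sixteen more slots and report both conditions.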